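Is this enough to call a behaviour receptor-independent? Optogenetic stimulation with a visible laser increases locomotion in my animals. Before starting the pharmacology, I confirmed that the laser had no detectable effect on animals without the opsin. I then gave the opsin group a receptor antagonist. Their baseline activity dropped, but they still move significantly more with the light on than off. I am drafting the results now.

Not yet. Your opsin animals must increase their movement more than opsin-free animals given the same antagonist and light. A drug can create a response to light delivery that undrugged controls never show, making a blocked effect look intact.

Run both groups with drug and vehicle. Calculate light-on minus baseline distance per minute, then subtract the controls' mean change from the opsin group's within each treatment. Claim survival only if the confidence interval under drug lies above zero. Until then, write that locomotion rose but a nonspecific light response cannot be excluded.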